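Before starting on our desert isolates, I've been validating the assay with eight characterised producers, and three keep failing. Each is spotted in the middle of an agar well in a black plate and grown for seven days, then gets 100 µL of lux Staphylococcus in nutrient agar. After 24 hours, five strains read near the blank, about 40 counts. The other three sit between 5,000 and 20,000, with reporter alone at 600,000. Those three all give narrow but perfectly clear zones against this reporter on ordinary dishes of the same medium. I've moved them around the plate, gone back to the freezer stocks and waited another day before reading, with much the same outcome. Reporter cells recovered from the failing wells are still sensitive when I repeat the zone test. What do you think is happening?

Most likely their antibiotics diffuse poorly through the agar overlay, leaving a rim of glowing reporter that the reader counts with the rest of the well. They already cut the light by about 97 to 99%, and cells beyond the antibiotic's reach would remain sensitive, as you found.

1. Image the plate in a chemiluminescence imager. A bright ring around a dark centre would confirm it.
2. Add the reporter in 100 µL of nutrient broth instead, so the compounds can reach the edge. Retest all eight alongside some nonproducers, reading at 24 and 48 hours. Broth may give less light, so judge it by separation.
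3. If a rim persists, spread the producers over the whole agar surface, or use smaller wells, to shorten the diffusion distance.
4. If the glow is uniform instead, try tenfold less reporter and a smaller volume.

These three are real positives, but fix the overlay before loosening the cutoff, because nonproducers can also dim the reporter by competition. In broth, call hits at or below the blank mean plus four standard deviations, checking that this separates your known strains. Weak producers may still be missed.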